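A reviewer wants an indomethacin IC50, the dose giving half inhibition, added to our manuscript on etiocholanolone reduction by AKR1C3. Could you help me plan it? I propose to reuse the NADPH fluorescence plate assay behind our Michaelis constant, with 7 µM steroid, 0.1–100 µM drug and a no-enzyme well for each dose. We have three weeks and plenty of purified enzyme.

Spend those weeks measuring product by gas chromatography–mass spectrometry. Your Michaelis constant does not qualify the plate assay for inhibition. In this very reaction, some no-enzyme wells lose signal more quickly than wells with enzyme, above all at high indomethacin, and the subtracted rates give no IC50.

Incubate your steroid and drug series with 1.03 µM enzyme and 12 µM NADPH in 0.1 M phosphate-buffered saline at 37 °C, alongside blanks and solvent controls. Quench with cold acetonitrile at 1000 seconds and add methyltestosterone as internal standard. Centrifuge, extract into tert-butyl methyl ether, dry and silylate. Quantify 5β-androstane-3α,17β-diol against standards, then fit percent activity against log dose.

The scientist replies, "With the deadline so close, can I count on that working?"

Yes, it works for this enzyme, substrate and inhibitor, giving product-free blanks and an IC50 of roughly 5 µM. What I cannot promise is that your preparation stays linear for 1000 seconds. Run a product time course first, shorten the incubation if it bends, and then do the full series.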